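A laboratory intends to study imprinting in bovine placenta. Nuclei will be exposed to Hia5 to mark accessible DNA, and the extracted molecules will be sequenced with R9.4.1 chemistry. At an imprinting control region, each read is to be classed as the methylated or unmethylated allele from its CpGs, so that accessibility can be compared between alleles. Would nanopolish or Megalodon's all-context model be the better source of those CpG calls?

Nanopolish is the better starting point, as follows from how an allele assignment is built.

Hia5 puts 6mA on accessible DNA. Several bases influence the pore current together, so this label alters the signal around nearby CpGs. The more accessible allele will carry more of it, which means that any resulting errors could track the very property being compared.

Now suppose that a read has n informative CpGs, with n odd, each called correctly with probability a. If errors are independent, a majority vote gives the right allele with probability

P = Σ C(n, k) a^k (1 − a)^(n − k), summed over k > n/2.

Taking n = 5 for illustration, a = 0.9 gives P ≈ 0.99, while a = 0.55 gives P ≈ 0.59. Voting does little to rescue calls near chance, so accuracy in the presence of label matters most.

On amplified DNA treated with Hia5 in vitro, Megalodon's all-context model sinks to around that near-chance condition, despite being excellent without 6mA. Nanopolish and nanoHiMe give up little. Megalodon's good genome-wide agreement with bisulfite on antibody-labelled human DNA concerns averages and does not supply a. Indeed, coin tosses would reproduce the 50% level expected at an imprinted region.

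Placental nuclei may take up a different density of label, so treat the loss as a risk and measure a for the chosen caller:

1. Amplify the region to obtain DNA free of methylation.
2. Treat portions with M.SssI, Hia5, both or neither, aiming for the labelling density of the accessible allele.
3. Call CpGs, counting nanopolish log-likelihood ratios ≥ 1.5 as methylated and ≤ −1.5 as unmethylated, and omitting the others.
4. Score the calls against the known M.SssI status. A caller passes if it does about equally well with and without Hia5.

Once that holds, assign alleles from the nanopolish calls and compare their accessibility using nanoHiMe's 50-bp 6mA windows.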